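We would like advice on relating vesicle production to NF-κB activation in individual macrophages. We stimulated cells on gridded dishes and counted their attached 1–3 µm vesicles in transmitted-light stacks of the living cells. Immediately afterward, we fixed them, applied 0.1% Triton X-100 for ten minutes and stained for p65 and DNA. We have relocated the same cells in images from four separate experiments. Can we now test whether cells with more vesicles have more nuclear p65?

Yes, you can analyze these measurements as they stand. Triton at that strength is a concern when large extracellular vesicles are counted after immunostaining, because it can remove them from otherwise well-preserved cells. Your counts were recorded while the cells were alive, so later losses cannot alter them. The stained images only have to show where p65 is, and your permeabilization is a normal choice for that purpose.

Begin by pairing each cell's live count with its fluorescence image through the grid coordinates. Define the nucleus from the DNA channel and draw a cytoplasmic ring around it. Subtract background, then divide mean nuclear p65 intensity by mean cytoplasmic intensity.

Plot vesicle number against this ratio separately for each experiment, keeping cells that had no vesicles. Then fit a count model, such as negative binomial regression, with a term for experiment. Consider including cell area, since bigger cells may carry more vesicles. Present the slope and its uncertainty as an association at the time you sampled. There is no need to repeat the staining.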